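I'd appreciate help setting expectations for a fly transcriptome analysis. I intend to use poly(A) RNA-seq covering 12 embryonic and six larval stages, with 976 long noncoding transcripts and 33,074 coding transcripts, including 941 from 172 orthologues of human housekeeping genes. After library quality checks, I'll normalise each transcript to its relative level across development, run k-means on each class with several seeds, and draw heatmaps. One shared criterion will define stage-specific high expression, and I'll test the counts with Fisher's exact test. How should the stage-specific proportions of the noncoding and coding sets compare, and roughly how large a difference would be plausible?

My starting point is that fly long noncoding RNAs tend to be expressed in narrower developmental windows than coding genes, so I need to ask whether this comparison would exaggerate that tendency.

I wonder first about the steadily expressed housekeeping transcripts pulling down the coding proportion. They are 941 of 33,074, or 2.8%. Even if none were stage-specific, removing them would only move a coding proportion of 20% to 20.6%, or 30% to 30.9%. They would need to make up about a third of the set to create a 1.5-fold difference by themselves. They also belong in a comparison with coding transcripts as a whole, so I would keep them and use them as a check on the criterion.

I take abundance more seriously. Noncoding transcripts are generally scarcer, and scaling each to its own profile can turn a few stray reads into an apparent peak. That could inflate the gap if many sit near detection, although minor coding isoforms suffer similarly. Peaks supported by reasonable counts will not arise this way, so I would expect a minimum expression threshold and an abundance-matched comparison to narrow the difference without removing it.

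I therefore expect the noncoding set to have the higher stage-specific proportion, by roughly 1.5- to 2-fold. As a rough illustration, that could be 35–50% against 20–30%, with the absolute values depending heavily on your criterion and stricter definitions tending to give larger ratios. The heatmaps should show more narrow blocks of expression among the noncoding transcripts, and comparatively flat housekeeping profiles. With 976 noncoding transcripts, Fisher's test will readily detect such a gap, so the ratio will be more informative than the P value. It would support greater stage specificity among polyadenylated noncoding RNAs across embryonic and larval development.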